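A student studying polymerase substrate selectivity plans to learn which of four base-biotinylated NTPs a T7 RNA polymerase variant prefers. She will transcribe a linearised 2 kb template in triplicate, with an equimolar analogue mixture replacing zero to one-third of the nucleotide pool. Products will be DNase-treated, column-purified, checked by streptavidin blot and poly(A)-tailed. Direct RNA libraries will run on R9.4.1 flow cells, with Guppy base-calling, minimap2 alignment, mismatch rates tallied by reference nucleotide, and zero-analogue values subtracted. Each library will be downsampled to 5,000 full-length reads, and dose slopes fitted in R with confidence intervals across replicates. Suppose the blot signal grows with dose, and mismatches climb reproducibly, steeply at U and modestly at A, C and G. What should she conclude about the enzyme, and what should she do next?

Between incorporation and a mismatch count, each analogue must survive purification, pass through a pore and be miscalled in a read that still aligns. The slopes measure enzyme preference only if those steps treat all four analogues similarly.

Free biotinylated nucleotides are unlikely to explain the blot after column purification, and leftover template should contribute neither biotin nor direct RNA reads. The rising signal therefore supports incorporation, although streptavidin cannot say which base carries the label. Ordinary sequencing errors are also an unlikely explanation for the slopes, since the zero-analogue subtraction removes that baseline.

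What subtraction cannot remove is unequal detection. Guppy interprets current using a model of ordinary RNA, and each base, attachment position and linker will disturb that current differently. A rarely incorporated U analogue that is usually miscalled could outscore a frequently incorporated C analogue that is usually read correctly. Some analogues may instead produce deletions, which escape a mismatch tally. The pore also senses roughly five bases at once, so one modified U can cause errors at neighbouring A, C and G positions. Their modest slopes could arise without any incorporation of those three analogues.

There is also selection before counting. Bulky adducts may stall the motor or pore, or degrade a read until it fails filtering or alignment. Full-length reads could therefore be depleted of the very analogue the enzyme accepts best. Downsampling does not restore those molecules, and these biases would repeat faithfully across replicates.

She can reasonably conclude that the variant incorporates at least one analogue, but I am confident that ranking them from these data risks mistaking detectability for preference. U may be favoured, but that remains unresolved. Next, she should digest the purified, untailed RNA completely to nucleosides and quantify each modified and ordinary nucleoside by LC-MS against matching standards. Dividing each modified-to-ordinary ratio in the RNA by the corresponding ratio in the starting pool will give the selectivity she wants.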